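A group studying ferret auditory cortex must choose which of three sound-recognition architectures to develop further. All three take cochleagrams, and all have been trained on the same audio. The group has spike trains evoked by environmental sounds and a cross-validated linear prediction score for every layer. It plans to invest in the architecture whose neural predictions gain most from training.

Build each control from default initialization, without trained weights or normalization statistics, and average over seeds.

Spikes depend on sound, so regression needs layers that retain sound information. Small, full-rank initial matrices usually do, so check that early layers roughly match an identically lagged cochleagram regression.

Call the initialized score U and the trained score T. Permuting trained weights can discard information, giving U − L. The apparent gain becomes T − (U − L) = (T − U) + L. The loss L may differ among architectures, so rank them by T − U.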